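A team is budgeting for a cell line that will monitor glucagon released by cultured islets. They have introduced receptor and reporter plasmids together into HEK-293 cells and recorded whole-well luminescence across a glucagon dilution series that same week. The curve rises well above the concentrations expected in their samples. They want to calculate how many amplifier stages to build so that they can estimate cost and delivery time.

A well sums its cells. For simple saturating responses at concentration c, Y = Σ[bᵢ + aᵢc/(Kᵢ + c)]. Each cell's background bᵢ, range aᵢ and midpoint Kᵢ can depend on plasmid copies, so the fitted EC50 reflects their distribution. Changing DNA dose leaves copies uneven. This plausibly, though without proof, explains why transient EC50 values can be over a hundredfold too high.

The budget therefore needs a measurement from stable cells. Integrate at least the receptor, select for about ten days, and refit the pool's curve beside transient cells. Cost amplification only for any remaining shortfall, which may be zero.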